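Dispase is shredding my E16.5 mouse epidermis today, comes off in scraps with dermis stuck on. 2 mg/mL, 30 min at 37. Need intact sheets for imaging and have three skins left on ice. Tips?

My best bet is underdigestion: attached dermis suggests the junction hasn't released, so the epidermis tears as you pull. Switch to a cold digest, which lets dispase penetrate evenly, and test a piece before committing all three skins.

1. Remove loose tissue from the underside and cut pieces about 5 to 8 mm across.
2. Float them flat, dermis down, on fresh dispase II at 2 to 2.5 mg/mL in PBS or HBSS, without EDTA, overnight at 4°C.
3. If you need sheets today, stay at 37°C and test a corner at 45 minutes, then every 15. It should lift with almost no resistance.
4. Transfer to cold PBS, lay the epidermis face down and peel the dermis away, so the dermis takes the strain.
5. Fix flat in 4% PFA for 20 to 30 minutes, moving sheets on a coverslip or spatula.

If longer digestion helps, you have your answer. If the epidermis turns mushy while dermis still clings, look for folds causing uneven digestion. If nothing loosens, suspect the enzyme and try 20 mM EDTA in PBS at 37°C, checking from 30 minutes.

I'd fix one skin whole now as insurance. E16.5 skin is thin enough for confocal imaging from the epidermal side, and it keeps the hair germs that peeling can tear out.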